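Microbiologists use wall-polymer inhibitors to stop Staphylococcus aureus building up teichoic acid in serum. One of these, targocil, can fail at that job even far above the dose that stops growth in broth. The reason is unknown, and inhibitors of an earlier step do work.

Plant breeders use indoor tests to sort wheat by resistance to bunt fungus. After long chilling, lines that hold up in fields can fail, probably in part because cold weakens their resistance. Both laboratory tests make the organism look an easier target than it is.

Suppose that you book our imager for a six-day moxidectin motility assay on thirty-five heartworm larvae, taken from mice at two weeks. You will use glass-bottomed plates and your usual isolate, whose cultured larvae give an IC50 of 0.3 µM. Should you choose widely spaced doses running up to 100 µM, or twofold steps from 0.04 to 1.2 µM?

The narrow series trusts an artificial setting to predict a natural one, and such predictions usually overrate susceptibility. Your culture flask is the broth or greenhouse, and your mouse is the serum or field. Twofold steps would leave nearly everything moving and waste the batch. Unlike the microbiologist, you need no change of drug.

We advise the wide series. Cultured larvae keep moving but develop poorly, which probably makes them frail, whereas host-reared larvae have an IC50 of roughly 50–65 µM. Put five larvae each in vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Check beforehand for precipitation in complete medium, match the vehicle to the highest solvent level, and report concentrations as nominal. Without an upper plateau, call your IC50 approximate.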